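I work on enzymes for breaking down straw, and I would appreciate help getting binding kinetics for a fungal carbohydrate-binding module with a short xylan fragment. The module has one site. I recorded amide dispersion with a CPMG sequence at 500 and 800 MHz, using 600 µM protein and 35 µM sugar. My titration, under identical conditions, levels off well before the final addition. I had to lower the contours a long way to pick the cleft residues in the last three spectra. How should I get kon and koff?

The cleft peaks that need low contours after the titration has leveled off are the important clue. A small sugar adds too little mass to weaken them, so it may be shifting between bound poses and raising the bound R2. Standard fitting assumes equal R2 values and would compensate by understating occupancy. The resulting Kd would be too large, and your kon too small, even with accurate shift differences.

Begin by estimating how much broadening the remaining free protein causes through binding and release in those last spectra. Weakness beyond that points to the complex, and recovery in a warmer spectrum would support an exchange origin. Next, extract Kd at the original temperature from peaks in fast exchange or from complete lineshapes.

The decisive step is to lock the occupancy and release the bound R2. Using P = 600 µM, L = 35 µM and S = P + L + Kd, set pB = [S − √(S² − 4PL)]/(2P). Fit both fields with the Bloch-McConnell equations, giving each residue independent free and bound R2 values at each field and a single |Δω| in ppm. Share kex across residues. Your rates are koff = (1 − pB)kex and kon = koff/Kd. Refit over the plausible ranges of Kd and both concentrations to see how far they move.

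Finally, run the equal-R2 model with pB free and compare (1 − pB)(L/pB − P) with your titration Kd. The gap can reach roughly tenfold, but that rests on sparse evidence from peptide binding, so this comparison is your test for a sugar. The constrained model should fit at least as well, keep |Δω| consistent with the titration, and assign high bound R2 values to the cleft. Expect little gain in χ², and remember that it matches Kd by construction.

Give koff from both models, because the conventional kex may take up the relaxation difference. The bound R2 can include concentration errors as well as hidden motion, and resolving individual poses would require further data and three or more states.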